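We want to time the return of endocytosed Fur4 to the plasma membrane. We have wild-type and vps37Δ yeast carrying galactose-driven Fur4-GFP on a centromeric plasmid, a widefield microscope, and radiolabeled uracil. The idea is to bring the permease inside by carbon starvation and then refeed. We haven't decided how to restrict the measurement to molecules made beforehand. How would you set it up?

The undecided step requires you to interfere with the cells while trusting them to traffic normally. You can stop production of one protein or of all proteins, and the second is a much larger disturbance, which may reach the pathway you are timing.

For you, stopping everything would mean a cycloheximide chase. Its effect here couldn't be guessed from its action on ribosomes, and remains unexplained: at 0.1 mg/ml, it leaves internalized Fur4 inside vps37Δ cells throughout the hour in which it would normally return. You would have nothing to time, and might conclude that the permease doesn't recycle.

Because cycloheximide erases detectable Fur4 recycling, rely on switching off the galactose promoter. Induce for about 90 minutes, then repress and chase with glucose for 20. Measure uracil uptake at this point as your reference. Remove carbon for about 60 minutes, checking that surface fluorescence has gone.

Next, divide the culture. Refeed one half with glucose alone, which gives your time course, and the other with glucose plus 0.1 mg/ml cycloheximide, which shows what blocked recycling looks like. Use vps37Δ for this, since wild type sends Fur4 to the vacuole and can't provide a positive control. Collect images and uptake readings at about 3, 10, 30 and 60 minutes, and read the timing from the glucose-only curve, plotted as 100 × uptake / pre-starvation uptake.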